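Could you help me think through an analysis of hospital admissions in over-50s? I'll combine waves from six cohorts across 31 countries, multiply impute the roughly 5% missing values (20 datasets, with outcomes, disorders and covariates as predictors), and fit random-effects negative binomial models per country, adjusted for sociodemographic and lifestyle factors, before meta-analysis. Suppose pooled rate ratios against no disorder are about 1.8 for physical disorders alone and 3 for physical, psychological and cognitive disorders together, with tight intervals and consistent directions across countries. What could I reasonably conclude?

If your conclusion proved wrong despite clean diagnostics, I would look first for an error shared across countries, since consistency could not expose it. Imputation is one candidate, because people with missing answers may be sicker in ways your predictors don't capture. But with about 5% missing, and outcomes and disorders both in the model, those values would have to be extraordinarily wrong to create ratios of 1.8 and 3. A modest shift is more plausible, and you can gauge it by deliberately shifting the imputed values.

The other shared step is measurement. Admissions can generate diagnoses, inflating the association, while cognitive impairment can make people forget admissions, weakening it. Both could affect the exact figures, but hospital stays are fairly memorable and chronic illness really does lead to admission, so neither is likely to explain the pattern.

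You can reasonably conclude that, after adjustment, over-50s with physical disorders alone report about 1.8 times the admission rate of those with no disorder, and those with all three types about three times, with a consistent direction across countries. These are robust associations that identify a high-use group. They don't establish causation, synergy, or the separate contributions of psychological and cognitive disorders, since that group may also be physically sicker.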